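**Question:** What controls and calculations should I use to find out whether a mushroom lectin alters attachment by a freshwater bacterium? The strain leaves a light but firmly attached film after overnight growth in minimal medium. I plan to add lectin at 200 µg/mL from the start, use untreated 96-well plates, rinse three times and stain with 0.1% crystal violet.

**Best answer:** People often fear rinsing the film away, but yours is firmly attached.

The subtler matter is that your treatment shares a surface with the thing you are measuring. What a substance does with a surface to itself may be a poor guide to what it does in company, so its signal alone may overstate its share of a mixture.

Your lectin probably adsorbs and traps dye, while bacteria may limit that coating. Deducting its full solo signal could wipe out a light film on paper and suggest inhibition where there is none.

Protein really can give more crystal violet staining without bacteria than with them, though how often is unknown. Put four identically processed groups on each plate: lectin culture, buffer culture, sterile lectin medium and sterile buffer medium. Inspect the raw values first. Use the last group to blank both cultures, and test the difference between cultures over independent runs. Present sterile lectin minus sterile buffer alongside that result as interference, without subtracting it.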